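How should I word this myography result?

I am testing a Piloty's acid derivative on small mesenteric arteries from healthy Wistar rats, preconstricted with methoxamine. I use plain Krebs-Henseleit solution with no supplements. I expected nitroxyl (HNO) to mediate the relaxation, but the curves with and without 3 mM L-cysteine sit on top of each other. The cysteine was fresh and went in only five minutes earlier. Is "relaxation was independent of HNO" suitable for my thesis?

Not yet. In that buffer you could get the same overlap with Angeli's salt, an established HNO donor. Cysteine can fail in healthy rat mesenteric arteries when no chelator is present, despite your dose and timing, and EDTA brings the inhibition back. Trace copper probably turns HNO into nitric oxide (NO), though that remains a hypothesis. For now, write "inconclusive" and list your buffer ingredients. Then do the following.

1. Keep EDTA in the Krebs for the whole experiment. The customary amount is about 26 µM.
2. Test your derivative and Angeli's salt in adjacent chambers, each with and without your existing 3 mM, five-minute cysteine treatment. The EDTA effect is documented for just one donor in this artery, and your water may carry different amounts of metal, so let Angeli's salt confirm that you added enough.
3. Repeat that control in any disease model you add. Diabetic arteries can respond to cysteine in the very buffer where healthy ones do not.
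4. Check for NO with a 15-minute pretreatment of 100 µM hydroxocobalamin, looking for a shift of around four- to eightfold with DEA/NO. Finding no NO component will not rescue your old result. Nor will ODQ, which dampens relaxation to HNO and NO alike.
5. Fit whole curves and subtract the scavenger pEC50 from the control pEC50. Ten raised to that difference is your fold shift. Quote the difference and the change in maximum with confidence intervals. A curve that moves right but still reaches full relaxation is inhibited, as is one that only tops out lower.

Should both donors be inhibited, say that your data support HNO. They cannot prove it, as cysteine also interferes with sulfide donors. Should only Angeli's salt be inhibited, you can argue against extracellular HNO. No inhibition of either means the test did not work.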